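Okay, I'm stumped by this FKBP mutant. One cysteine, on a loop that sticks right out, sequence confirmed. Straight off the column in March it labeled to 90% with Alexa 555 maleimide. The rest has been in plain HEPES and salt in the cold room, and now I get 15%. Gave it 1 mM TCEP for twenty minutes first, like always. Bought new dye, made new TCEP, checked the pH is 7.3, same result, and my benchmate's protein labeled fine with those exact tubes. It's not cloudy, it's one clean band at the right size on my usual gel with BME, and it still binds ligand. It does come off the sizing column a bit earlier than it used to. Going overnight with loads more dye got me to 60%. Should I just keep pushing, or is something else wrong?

Stop pushing. Your protein has probably formed a disulfide dimer, and these sometimes resist TCEP yet yield to DTT. That explains the earlier elution, and BME would hide it on your gel. The overnight 60% may include labeled lysines, so don't rely on that batch even if it binds ligand.

Run a gel without reducing agent, comparing untreated, TCEP-treated and DTT-treated samples (10 mM DTT, 30 minutes, room temperature). Block each with 40 mM NEM before adding SDS, and look for a band at twice the size.

If it's there, reduce the batch with whatever gives all monomer, going to 20 mM DTT at pH 8 for two hours if needed. Desalt thoroughly into degassed pH 7.3 buffer with 1 mM EDTA, and label immediately with fivefold dye for two hours. Confirm the site by peptide mapping.

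If it's monomeric and still won't label, check the intact mass for irreversible oxidation (+32 or +48 Da), which means a fresh prep. Freeze future aliquots with reductant, and recheck for dimer before labeling.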